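Seeing ordinary bacteria in fish-tank water, I might conclude that low-dose antibiotics had done nothing. My reading says otherwise: the community can shift during dosing, then resemble controls a week afterwards, possibly because water exchange removes drugs and bacteria. A disturbance can be over before anyone samples it.

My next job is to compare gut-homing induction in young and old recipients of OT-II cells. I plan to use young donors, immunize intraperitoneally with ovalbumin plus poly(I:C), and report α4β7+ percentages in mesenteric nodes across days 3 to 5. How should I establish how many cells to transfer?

I too could test for an influence after its traces have vanished. Transfer size is my antibiotic, α4β7 my bacterial profile, and day 5 my clean-looking water. Matching percentages then would persuade me to trust inflated early values. Only the pattern carries over, since the T cell mechanism is unknown.

I would have guessed that crowded precursors compete and express less α4β7. In fact, 50,000–200,000 cells yield a higher positive fraction than 5,000 on day 3, converging by day 5, without detectable changes in CXCR5+ frequency or relative egress. Whether old hosts behave alike needs checking.

I'll try 5,000, 50,000 and 200,000 cells at both ages, on both days. I'll compare nodes, because the lowest dose leaves too few cells in early blood, and keep the smallest transfer that I can reliably phenotype.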